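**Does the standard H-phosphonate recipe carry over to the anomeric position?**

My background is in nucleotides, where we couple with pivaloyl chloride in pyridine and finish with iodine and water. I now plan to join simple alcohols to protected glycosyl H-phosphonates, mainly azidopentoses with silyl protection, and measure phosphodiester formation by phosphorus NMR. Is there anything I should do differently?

**Best answer**

Your solvent can end up on the sugar. With axial, disiloxane-protected 4-azidoarabinosyl H-phosphonate and octanol, an N-glycosyl pyridinium salt can be a major by-product. That isn't established for other sugars, so check any pyridine runs by ¹H NMR or mass spectrometry. The cation is invisible to ³¹P NMR.

*Why does it happen?*

Probably the huge excess of pyridine displaces the activated phosphorus group. However, the group might leave unaided, with pyridine just catching the cation, in which case another base could remove the adduct while you lose that sugar to hydrolysis. You needn't settle the mechanism to proceed, provided you judge any change by the amount of diester.

For that arabinose and close relatives, begin with the less nucleophilic 2,6-lutidine throughout. With octanol, use 4 equivalents of alcohol, 4.5 of pivaloyl chloride and 2.4 mL of dry lutidine per 0.1 mmol. Monitor at room temperature for a day, sometimes two, then add 1.5 equivalents of iodine in 50:1 lutidine/water for an hour at 0 °C. The arabinose typically gives 30–40%, so prepare enough starting material for a modest return.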